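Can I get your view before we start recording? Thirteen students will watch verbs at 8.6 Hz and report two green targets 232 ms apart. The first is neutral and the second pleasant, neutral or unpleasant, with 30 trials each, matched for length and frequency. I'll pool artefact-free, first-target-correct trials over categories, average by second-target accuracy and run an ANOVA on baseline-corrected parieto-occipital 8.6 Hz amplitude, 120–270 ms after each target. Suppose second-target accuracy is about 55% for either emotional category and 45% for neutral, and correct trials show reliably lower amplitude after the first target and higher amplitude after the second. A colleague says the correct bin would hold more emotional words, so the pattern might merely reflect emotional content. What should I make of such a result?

Let's imagine we've wrongly called this a signature of successful identification, and trace how that could happen. Matching length and frequency wouldn't protect us at the pooling step, where accuracy decides which words enter each bin. So we should put numbers on your colleague's point.

Before exclusions, we expect 33 correct emotional trials and 13.5 correct neutral ones per person, against 27 and 16.5 incorrect. The correct bin is therefore about 71% emotional and the incorrect bin about 62%. With that gap of nine percentage points, only about 9% of any emotional-versus-neutral amplitude difference enters our accuracy contrast. To explain it all, emotion would need an effect roughly eleven times the one we observed. That is implausible for matched words, particularly when they shift accuracy by only ten points.

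Now we draw the timeline. The first target is always neutral, and its window closes just 38 ms after the second appears, too soon for that word's meaning to affect visual cortex. We might worry that extracting 8.6 Hz amplitude smears later activity backwards, since one cycle lasts 116 ms. Some blurring will occur, but it would mainly carry the later increase into the earlier window, weakening the decrease we see. Any emotional contribution would also still be diluted elevenfold. Our bins are nearly equal, at about 47 and 44 trials before exclusions, so unequal averaging noise adds little.

We can therefore go ahead and, given that result, read it as a real association with identification: the second word is more often reported when the response to the first is smaller and the response to the second is larger. That fits competition for processing resources, although it doesn't prove causation. Your colleague's imbalance exists but is far too small to be a likely explanation, and we can show the 71% and 62% figures to make that clear.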